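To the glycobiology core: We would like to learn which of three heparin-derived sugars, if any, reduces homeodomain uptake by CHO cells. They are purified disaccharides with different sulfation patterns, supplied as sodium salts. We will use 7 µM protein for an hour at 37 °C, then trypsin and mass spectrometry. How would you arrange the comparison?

Reply: Whenever a soluble competitor is involved, we ask whether it could tie its target into larger bodies that cells engulf. Full-length heparin can do so when protein outnumbers its sites, which is probably why it sometimes multiplies uptake. A good binder could then look like a failed inhibitor.

That requires a chain long enough to gather several proteins. Even a 20-residue fragment gives neither aggregates nor a boost with the homeodomain, and yours have just two residues.

An ordinary competition assay will do. Premix the protein with each sugar at matched molar concentrations, include protein alone, and compare the inhibition curves. Such small sugars may compete weakly, so take them well into molar excess.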